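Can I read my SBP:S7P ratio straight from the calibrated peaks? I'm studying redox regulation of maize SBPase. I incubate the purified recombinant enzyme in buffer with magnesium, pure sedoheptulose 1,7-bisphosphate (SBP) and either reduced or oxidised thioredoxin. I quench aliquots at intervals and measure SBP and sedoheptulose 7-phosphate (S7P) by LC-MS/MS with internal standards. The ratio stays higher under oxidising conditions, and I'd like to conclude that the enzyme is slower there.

Your numbers arise from one enzyme converting a known substrate in a well-mixed tube. Each SBP molecule hydrolysed yields one S7P, so with equal starting substrate, enzyme and time, a higher ratio means less conversion. Your reading is right.

The ratio does become misleading in extracts of maize or cassava leaves. There, much of the apparent SBP can stay unlabelled during photosynthesis in ¹³CO₂, pointing to an inactive pool or a lookalike compound that standards cannot expose. Leaf work therefore needs the labelling fraction measured, or conclusions that hold without SBP. Your only maize component is a purified protein, however. All the SBP came from your stock, and all of it is accessible to the enzyme.

Go ahead with the calibrated amounts. Plot S7P against time, take the slope over the early linear portion, and divide by the amount of enzyme. Include the usual enzyme-free blank and check that SBP plus S7P stays constant. Then compare the specific activities across replicate reduced and oxidised reactions.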